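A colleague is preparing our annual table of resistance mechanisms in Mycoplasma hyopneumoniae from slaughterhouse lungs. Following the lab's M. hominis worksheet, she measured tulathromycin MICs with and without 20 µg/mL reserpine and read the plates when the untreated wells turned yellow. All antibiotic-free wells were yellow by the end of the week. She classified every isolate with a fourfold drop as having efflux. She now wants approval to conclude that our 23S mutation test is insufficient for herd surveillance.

Repeat the comparison at 5 µg/mL reserpine, and show that this dose leaves growth unchanged, before classifying any isolate. The worksheet's concentration inhibits M. hyopneumoniae on its own. Slowed cultures make less acid by reading time, which can lower the apparent MIC and inflate the efflux category. Controls that yellowed eventually do not show that they grew on time.

1. Alongside the repeat, incubate each isolate at about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine. Match the solvent and omit antibiotic. Tolerance of 5 µg/mL is known only within one laboratory lineage, and lung isolates may differ.
2. Inspect at about 48 hours, or as the control turns. The highest dose that keeps pace is the working dose. Simply halving to 10 is not assured to work, and failure at 5 means testing lower and redoing the MICs.
3. Plate a susceptible strain and representative resistant isolates on drug-free agar at 24-hour intervals through 96 hours. Require matching count curves with and without reserpine.
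4. For the MIC plates, dilute 1 mg/mL stock in DMSO a hundredfold in medium and add 100 µL per 200 µL well. Give the comparison series the same 0.5% DMSO, and include reserpine-only and solvent-only controls for every isolate.
5. Divide the solvent-series MIC by the reserpine-series MIC. Label reproducible ratios of at least four as consistent with efflux. The gentler dose can still reveal shifts of several hundredfold.
6. List domain V results beside the ratios. A position 2058 mutant, in E. coli numbering, may have efflux yet shift just two- to fourfold. A target mutant that does not shift is a useful check against general inhibition. Record negatives as "efflux not detected," since blockade may be partial.

Resistant isolates without target mutations would show a gap in the surveillance test regardless. Attributing that gap to efflux must wait for the repeat.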